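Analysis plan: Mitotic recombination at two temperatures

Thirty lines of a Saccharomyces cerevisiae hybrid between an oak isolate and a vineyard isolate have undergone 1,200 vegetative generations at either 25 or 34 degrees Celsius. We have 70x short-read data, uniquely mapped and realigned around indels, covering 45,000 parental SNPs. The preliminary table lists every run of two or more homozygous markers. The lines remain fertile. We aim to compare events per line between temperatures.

The table admits runs of just two or three SNPs, which shared read errors can produce in diploids even at 70x. We will therefore require ten SNPs before merging runs, leaving shorter candidates uncounted unless independently confirmed and reported separately. Because ten is provisional, we will sequence all four spores of a tetrad from several lines. True tracts segregate 4:0, while 2:2 or 3:1 contradicts the call. The smallest SNP count at and above which no tract is contradicted will become the cutoff for both temperatures.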